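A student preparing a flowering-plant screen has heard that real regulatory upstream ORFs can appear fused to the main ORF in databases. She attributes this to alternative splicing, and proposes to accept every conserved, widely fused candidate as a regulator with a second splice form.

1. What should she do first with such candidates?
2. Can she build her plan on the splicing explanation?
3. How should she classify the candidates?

1. She should calculate fused / (fused + separate) across at least ten homologous transcripts. One true regulatory family scores about a quarter, so widespread fusion alone does not show misannotation.
2. She cannot. Splicing is the likely cause, but faulty transcript models or chance matches may contribute, and suspected protein fragments can also score a quarter.
3. A 0.3 cutoff is practical, though not shown to surpass others. She should keep conserved candidates below it, recording those that are widely fused or near the line as unresolved.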